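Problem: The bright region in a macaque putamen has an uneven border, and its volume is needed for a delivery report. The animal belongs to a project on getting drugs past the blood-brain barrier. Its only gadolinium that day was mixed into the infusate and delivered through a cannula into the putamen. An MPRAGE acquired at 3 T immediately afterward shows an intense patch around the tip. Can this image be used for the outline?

Action: Outline the patch on the existing MPRAGE, then multiply voxel count by voxel volume.

Trouble arises when faint leakage follows intravenous contrast, because tissue contrast hides the leak and enhanced vessels imitate it. That calls for blood-suppressing T1-weighted 3D turbo spin echo (T1-SPACE), whose benefit varies between labs and needs checking locally. Here, gadolinium went directly into tissue, so the blood contains essentially none, and the patch is already conspicuous. No additional sequence is needed. Trace the uneven border as it appears, reviewing it in three planes as usual.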